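A decontamination blot should reveal prion protein left on steel. Analysts expect digestion to shrink the protein, but steel-bound material can survive unshrunk, possibly shielded by attachment. Insisting on the size change makes a contaminated surface pass as clean.

A plant filter for gene function labels fails similarly. Removing whole branches defined around animals also removes labels that curators properly apply to roots. In each case, a defining property turns out to be missing from some true members.

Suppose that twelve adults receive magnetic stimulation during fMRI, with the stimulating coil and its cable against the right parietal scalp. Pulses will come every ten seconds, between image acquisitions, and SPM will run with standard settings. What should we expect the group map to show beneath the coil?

SPM's defining property for brain is intensity above 80% of the global mean throughout the scan. Cortex dimmed by hardware would correspond to the unshrunk protein or the root label. It would appear blank however strongly it responded, suggesting that stimulation acts only at distant sites.

With EEG equipment, local darkening, probably from cables, can indeed make the default mask exclude real cortex. For this coil it remains a possibility to check. Inspect each mean image beneath the coil, and calculate how much of the target lies within the individual and group masks. If excluded tissue has usable signal, refit with a reduced intensity threshold and an explicit brain mask. If it has none, report the target as not assessable.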